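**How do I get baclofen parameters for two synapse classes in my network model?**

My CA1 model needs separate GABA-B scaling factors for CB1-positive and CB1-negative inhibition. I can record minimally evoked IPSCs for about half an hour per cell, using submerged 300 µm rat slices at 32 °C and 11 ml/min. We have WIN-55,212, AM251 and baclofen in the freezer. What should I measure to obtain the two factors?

Your flow rate of 11 ml/min stands out. In a warm submerged chamber running that fast, a short dose of WIN can wash off, letting you label an input and then measure it from a recovered baseline. A conventional long dose would leave the denominator of your scaling factor depressed. Reversing it with AM251 would give you parameters for synapses under CB1 blockade.

Take 5 minutes of control data, then switch to 1 µM WIN for 2 minutes and straight back. Call an input sensitive if its average, with failures, drops beyond the variation among equally long control segments. A fall of 40% or so is typical.

Allow some 5 minutes in normal solution, longer if necessary, and exclude inputs that never regain a steady control level. Check your first few cells closely, as the basis for that timing is narrow.

Then apply 10 µM baclofen for 5 minutes. Divide the mean amplitude in minutes 3-5 by the recovered pre-baclofen mean, and average these ratios within each class. Don't reuse the WIN dip as your model's maximal CB1 effect, because it is probably too small.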